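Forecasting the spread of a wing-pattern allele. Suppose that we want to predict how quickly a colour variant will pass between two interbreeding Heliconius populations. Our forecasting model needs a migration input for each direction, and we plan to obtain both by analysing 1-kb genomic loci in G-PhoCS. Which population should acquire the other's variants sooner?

Run G-PhoCS three times from different seeds before putting any estimate into the forecast. Within each run, obtain effective migrants per generation as Nm(A to B) = M(A to B) × θ(B) / 4, where M is the scaled migration rate and θ(B) the recipient's scaled size. Repeat for the opposite direction and compare.

The reason is that, in Heliconius pairs and simulations alike, runs disagree on how much gene flow occurs and which way it goes once Nm rises past about 1. A forecast built on one posterior inherits an asymmetry that the next run may reverse.

Reproducible estimates below that approximate boundary can be carried forward with their credible intervals. Above it, require both agreement among runs and simulations, matched to the data and settings, in which one-way flow is recovered and balanced flow stays balanced.

Without that support, the finding is simply that gene flow is high. Present forecasts spanning a range of high rates, with equal exchange and a bias each way, and state that the leading direction is unresolved.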